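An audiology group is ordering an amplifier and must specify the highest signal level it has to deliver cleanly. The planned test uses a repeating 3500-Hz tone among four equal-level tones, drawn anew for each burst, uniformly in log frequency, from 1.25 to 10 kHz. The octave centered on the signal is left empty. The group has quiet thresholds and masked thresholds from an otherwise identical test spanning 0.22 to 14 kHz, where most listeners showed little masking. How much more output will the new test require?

Drawing N tones over W usable octaves gives N/W tones per octave. Reducing W from five to two therefore adds 10 log10(5/2), or 4 dB, of nearby energy. That predicts the threshold shift only if segregation stays equally easy.

Write the old threshold as Q + M, where Q is quiet threshold and M is masking. Easy segregation keeps M small. Within three octaves around the signal, segregation largely fails, and threshold approaches E, the threshold for on-frequency maskers. This step is empirical and lightly supported. It gives a shift of approximately E − Q − M, typically around 20 dB and smaller for listeners already heavily masked.

Measure E using four tones within a third of an octave of the signal, with unchanged level and timing. Specify the highest listener's E plus your staircase margin, subject to safe exposure limits. Since power scales as 10^(shift/10), a typical listener may need about 100 times the signal power, where density suggests 2.5 times. Verify this by interleaving both ranges in a few listeners before ordering.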